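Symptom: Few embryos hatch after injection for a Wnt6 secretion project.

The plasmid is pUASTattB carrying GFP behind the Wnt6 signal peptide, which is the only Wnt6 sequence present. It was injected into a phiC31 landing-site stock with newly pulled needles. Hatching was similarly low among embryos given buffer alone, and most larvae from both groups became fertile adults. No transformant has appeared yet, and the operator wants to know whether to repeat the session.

**Likely cause:** The embryos were damaged during handling or injection.

**What to rule out:** Full-length, untagged Wnt6 and several other Wnts can kill larvae or pupae in this vector without a driver, probably because its promoter is slightly active. Those constructs warrant an insulated backbone from the beginning. Findings are not uniform across labs, notably for Wg, so always check the stage of death against a control.

This plasmid supplies only a signal peptide attached to GFP and cannot make active Wnt6. The losses also occur before hatching and affect the buffer group equally, while later development is normal.

**Remedy:** Keep the vector and correct the technique.

1. Use a finer needle tip and reduce the injected volume if cytoplasm escapes.
2. Shorten the drying time and keep injected embryos humid.
3. Include uninjected embryos to check the stock's own hatch rate.
4. Once control hatching recovers, inject 200 to 300 embryos with the same plasmid.
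5. Follow survival to adulthood and screen the progeny as usual.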